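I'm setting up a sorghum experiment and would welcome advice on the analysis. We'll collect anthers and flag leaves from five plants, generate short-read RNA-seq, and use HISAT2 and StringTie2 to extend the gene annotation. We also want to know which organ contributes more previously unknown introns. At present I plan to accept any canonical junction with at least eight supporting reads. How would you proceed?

Similar repeats lying close together lead HISAT2 and STAR to report introns that aren't there. These can be canonical, well supported, recurrent and even annotated, so your rule would admit some. The effect is known in human cortex, Arabidopsis and maize, where pollen has a far higher suspect share than leaf. For sorghum, let a small pilot decide whether to filter.

Run EASTR on one anther alignment and one leaf alignment. It compares 100-base windows around each pair of splice sites, counts genomic copies of the similar sequence, and removes alignments at suspect junctions. Note each sample's flagged fraction and save the lists, which could contain real introns.

Inspect the flagged junctions, realigning a selection of their reads end-to-end without splicing. Reads that fit a repeat copy with few differences cannot establish an intron.

If little is flagged, or the reads mostly require splicing and reach unique sequence on both sides, proceed with your ordinary checks. If repeat matches dominate, filter all ten samples before assembly, report both organs' flagged fractions, and compare distinct junctions recounted after filtering.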